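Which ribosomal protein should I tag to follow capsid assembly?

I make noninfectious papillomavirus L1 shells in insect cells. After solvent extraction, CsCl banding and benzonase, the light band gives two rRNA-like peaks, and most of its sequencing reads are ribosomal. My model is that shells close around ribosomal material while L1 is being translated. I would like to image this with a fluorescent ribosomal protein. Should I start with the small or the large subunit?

Best answer: Hold off on both until you know that the rRNA depends on the shells. Cellular RNA can survive that whole purification without any capsid, and it can dominate a band of nearly empty particles.

Process equal numbers of producing cells and cells given the vector without L1, ideally three times. Align the tubes and collect the control at exactly the light band's height, even if you see nothing there. Dialyze, digest, extract and sequence both identically, recording yields.

Test shell counts against control counts in edgeR. For adequately counted RNAs, start by requiring eightfold enrichment and an adjusted p below 0.01. Also run rRNA RT-qPCR on equal fraction volumes, since two mostly ribosomal libraries can represent very different amounts.

Similar amounts leave your rRNA indistinguishable from background. Some nonselective capture is still possible, but you have no basis for choosing a tag. If there is a clear excess, check that opening the shells makes it nuclease-sensitive, treating the control likewise. This background is poorly characterized across cell types, so your own control must decide.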